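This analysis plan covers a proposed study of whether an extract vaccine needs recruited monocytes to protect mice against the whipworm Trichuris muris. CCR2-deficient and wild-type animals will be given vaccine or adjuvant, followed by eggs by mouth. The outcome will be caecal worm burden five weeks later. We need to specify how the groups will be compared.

A five-week burden is recorded only if the mouse lives five weeks, so survival determines which comparisons exist. With another worm, Heligmosomoides polygyrus, adjuvant-only C57BL/6 CCR2 knockouts die or need culling with gut bleeding 7–9 days after 200 larvae, whereas knockouts given secreted antigens in alum survive. For whipworm, this is a risk to check.

We will first challenge a few vaccinated and adjuvant-only knockouts beside co-housed wild-type littermates, following them for the full five weeks under humane endpoints. The outcome will set the analysis.

If all stay well, we will keep four groups, continue monitoring and test the genotype-by-vaccine interaction.

If only adjuvant-only knockouts fall ill, that interaction will lack a baseline. The primary contrast will then be vaccinated knockouts against vaccinated wild types, with wild-type adjuvant controls confirming infection.

If both knockout groups fall ill, we will pilot a lower dose in every group before proceeding.

Because survivors may give biased counts, each burden will be tabulated beside the numbers challenged, found dead and culled.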